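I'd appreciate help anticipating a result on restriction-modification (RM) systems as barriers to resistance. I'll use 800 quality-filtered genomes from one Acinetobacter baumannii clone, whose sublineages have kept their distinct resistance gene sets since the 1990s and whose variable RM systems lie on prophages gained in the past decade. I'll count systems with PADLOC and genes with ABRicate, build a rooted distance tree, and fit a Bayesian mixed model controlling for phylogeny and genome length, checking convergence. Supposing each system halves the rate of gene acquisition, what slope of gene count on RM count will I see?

If each system halved acquisition throughout the period when the genes accumulated, and losses were rare, you might expect a slope near −0.69 on a log scale, or half as many genes per system. The question is whether these systems were present when the genes arrived.

Here they were not. The sublineages have held their resistance gene sets since the 1990s, whereas the variable RM systems came in on prophages within the past decade. Restriction acts on incoming DNA and doesn't remove genes already resident, which become methylated along with the rest of the genome. Since the sets have stayed fixed, there has also been almost no recent gain for the systems to halve. Any older systems shared by the whole clone contribute no variation to the slope.

A sublineage that happens to be rich in both prophages and resistance genes could produce a raw correlation of either sign, but your phylogenetic term should absorb most of that. Within sublineages, genomes with and without a new system will have essentially the same gene count. Good convergence and 800 genomes cannot supply the missing information. To measure the barrier, you would need lineages still gaining genes, comparing gains on branches with and without a system already present, or transfer assays in isogenic strains.

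Expect a slope near zero, probably with a credible interval spanning zero, even though each system really does halve acquisition.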